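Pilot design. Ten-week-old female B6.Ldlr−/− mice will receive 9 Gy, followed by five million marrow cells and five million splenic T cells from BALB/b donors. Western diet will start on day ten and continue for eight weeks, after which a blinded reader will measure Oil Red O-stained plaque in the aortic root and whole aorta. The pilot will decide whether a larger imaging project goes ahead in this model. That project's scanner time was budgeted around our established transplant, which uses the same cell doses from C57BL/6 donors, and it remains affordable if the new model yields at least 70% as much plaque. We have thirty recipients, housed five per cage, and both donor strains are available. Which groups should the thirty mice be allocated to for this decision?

Our decision rests on a ratio, plaque in the new model divided by plaque in the established transplant, so we need to ask where the denominator will come from.

It is tempting to compare BALB/b marrow with and without T cells. BALB/b shares the recipients' MHC haplotype but differs at minor antigens, so that comparison would tell us about graft-versus-host disease. Yet both groups could have similar, readily stained lesions while both fell well short of the model behind the budget. Untransplanted mice would not help, because irradiation and reconstitution themselves alter plaque. Nor should we put all thirty into the new model and use historical values, since plaque varies with cohort, diet lot and staining.

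Could we simply trust alloimmune inflammation to give at least as much plaque? It might, but gut injury and poor appetite could also reduce cholesterol exposure and shrink lesions. We do not know which effect wins, and only concurrent recipients of C57BL/6 cells will show us.

Can we afford a third group? Assuming a coefficient of variation of 30%, fifteen mice per group give a 95% interval of roughly 0.8 to 1.25 times the observed ratio. We would already need a result near 90% to clear 70% convincingly, so we have no mice to spare for mechanism. With only six cages, we should also avoid tying donor strain to cage, and any deaths could make the survivors a misleading guide to yield.

We should allocate fifteen mice to BALB/b marrow plus T cells and fifteen to C57BL/6 marrow plus T cells, with identical doses, irradiation and diet. We randomize within cages, alternating splits of three and two, and report losses in each group alongside the plaque ratio. I am confident these are the right groups, although a result near 70% would remain inconclusive.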